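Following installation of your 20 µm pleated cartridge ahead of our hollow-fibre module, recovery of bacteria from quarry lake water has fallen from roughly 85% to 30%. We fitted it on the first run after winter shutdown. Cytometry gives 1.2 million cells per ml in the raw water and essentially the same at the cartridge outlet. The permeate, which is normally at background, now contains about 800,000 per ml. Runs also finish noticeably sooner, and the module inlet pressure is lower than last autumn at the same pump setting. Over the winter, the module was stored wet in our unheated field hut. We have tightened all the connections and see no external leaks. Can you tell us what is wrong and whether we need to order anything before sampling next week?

The module almost certainly has broken fibres, most likely from freezing while stored wet, so order a replacement now. Two thirds of your bacteria are escaping into the permeate, and the lower pressure and faster runs also fit a breach. Your counts clear the cartridge, which can stay.

To confirm, wet the module, fill the permeate side with water, close the retentate outlet and apply about 0.3 bar of air to the inlet. Steady bubbling from the permeate port means broken fibres or cracked potting. If delivery is too slow, borrow a module or collect cells from smaller volumes on 0.2 µm filters.

Check that the new module's permeate is at background before sampling, and store it in the recommended preservative somewhere frost-free.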